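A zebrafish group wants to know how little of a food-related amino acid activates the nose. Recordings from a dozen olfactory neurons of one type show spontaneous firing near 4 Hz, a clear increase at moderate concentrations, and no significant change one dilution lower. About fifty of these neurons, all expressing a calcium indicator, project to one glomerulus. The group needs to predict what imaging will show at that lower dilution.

Begin with the spike count. A Poisson neuron firing at rate r for time T produces a count with variance rT, so its measured rate has standard deviation σ = √(r/T). Over one second, these cells have σ = 2 Hz.

A nonsignificant result only bounds the evoked increase, Δr. Suppose the confidence interval and dose-response curve make 0.6 Hz plausible. One cell then has detectability Δr/σ = 0.3.

Summing N independent axons multiplies the signal by N but the noise by only √N, giving d′ = Δr√N/σ. Per presentation, all twelve recordings together reach about 1, whereas a single glomerulus reaches 2.1 and six fish reach about 5. Thus the electrodes can miss a response that imaging resolves.

Predict a small signal, measure ΔF/F over the entire glomerulus, and average repeats per fish. Shared fluctuations and optical noise lower the calculated ceiling, and direct support is narrow, so test blank water and a concentration series.

This derivation assumes that calcium tracks spikes. Treatments can break that link, so any claim of altered sensitivity also needs spike dose-response curves.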